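One extra matching base can spoil a primer for a fish virus's copying enzyme. The primer works weakly with a partial set of RNA building blocks, then fails when a particular one is added. That newcomer probably occupies the enzyme's working site, shutting out the awkwardly positioned primer.

Biotechnologists see a similar reversal when they tether enzymes to oil droplets inside yeast. Tethering two that each help alone can give less product than tethering the better one, probably through crowding. Where room is limited, an addition can displace what was already working.

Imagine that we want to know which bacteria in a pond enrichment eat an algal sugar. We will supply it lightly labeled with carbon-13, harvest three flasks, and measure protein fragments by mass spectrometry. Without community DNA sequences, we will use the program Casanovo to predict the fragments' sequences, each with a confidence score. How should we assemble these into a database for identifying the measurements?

Room is limited here as well, because each measured spectrum receives just one identity. That identity is our working site or droplet surface, and every prediction of suitable mass is a contender for it. Some have a few wrong amino acids yet fit the spectrum better than the truth does. The standard error check, a comparison with deliberately false sequences, lets them through. A database that kept everything would thus credit some of the sugar to the wrong bacteria, or to none.

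The remedy is to be selective before the search, since throwing out an impostor afterward doesn't recover the real fragment. Pool the predictions, start with those scoring above 0.99, and search them as intact peptides at a 1% false discovery rate. Try several thresholds, searching from scratch each time, and keep whichever finds the most labeled peptides that recur across flasks and match plausible organisms. The smaller database can deliver more correct answers.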